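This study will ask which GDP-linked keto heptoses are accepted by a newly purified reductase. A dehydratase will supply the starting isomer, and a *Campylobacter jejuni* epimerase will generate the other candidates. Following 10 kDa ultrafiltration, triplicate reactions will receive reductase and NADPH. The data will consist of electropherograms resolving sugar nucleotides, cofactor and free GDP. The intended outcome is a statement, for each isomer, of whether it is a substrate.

**Primary criterion.** An isomer will count as a substrate only if a product can be traced to it. Depletion will not qualify, because consumption of one epimer can reduce the others even in filtered mixtures. This is established for one *C. jejuni* epimerase and one filtration protocol. Carryover is the favoured but untested explanation, with spontaneous change and activity in the reductase preparation as alternatives.

**Time course.** Sampling will begin within five minutes to catch fast reactions. We will suspect interconversion if multiple peaks decline as one product grows, or if product formation outlasts its apparent substrate.

**Accounting.** Products and NADPH turnover will be compared with reductase-free controls, since a product may share a starting sugar's peak. Free GDP will be tracked for degradation.

**Attribution.** A separate reaction will contain dehydratase-generated starting isomer and reductase, with no epimerase at any stage. Products appearing only in the complete mixture will be attributed to the other epimers collectively. We will narrow the attribution by determining configurations and, where feasible, preparing a subset with a more selective epimerase. That preparation will be brief, as further epimers can emerge within hours.

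**Carryover.** Real filtrate and an epimerase-free mock will receive fresh starting isomer without reductase and be followed in replicate throughout the assay period. If epimers clearly increase only in the real filtrate, we will try a different removal method and repeat the test. Comparable increases will suggest spontaneous change, beyond the reach of filtering. A negative result will not relax the primary criterion, since the test can miss traces of epimerase and omits the reductase preparation.

**Is success assured?** No. These procedures are workable, but have not been shown to outperform others, and some products may resist assignment. We will name the substrates that products support and report the remaining activity simply as product formed from the mixture.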